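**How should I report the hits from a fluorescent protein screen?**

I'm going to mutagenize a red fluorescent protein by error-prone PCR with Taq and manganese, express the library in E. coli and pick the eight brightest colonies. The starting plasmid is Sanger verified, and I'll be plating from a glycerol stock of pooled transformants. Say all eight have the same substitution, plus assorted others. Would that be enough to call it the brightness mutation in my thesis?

No. You first need to know how common it was before you picked for brightness. In an error-prone PCR library, one mutation can be so widespread at the outset that every winner carries it, even if it contributes almost nothing and the winners otherwise differ. The evidence comes from a single template and a different mutagenesis system, so take it as a reason to check your own library.

1. Keep the glycerol stock that you screen from. A clean trace of the starting plasmid doesn't tell you the frequencies in that stock.

2. Plate some and sequence about four colonies chosen without regard to color or fluorescence. This matters most. The chance of seeing a variant of frequency f among n clones is 1 − (1 − f)^n, which for four clones is 94% when f is 0.5 and 59% when f is 0.2.

3. If the random colonies carry your substitution, it is probably background. Turn first to the mutations that vary among the bright colonies. Some may be passengers too, and one way to shortlist them is to look for different substitutions that fall close together and make a similar chemical change.

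4. If none carries it, it probably didn't dominate the library and remains a candidate. Sequence more random colonies before writing that the screen enriched it.

5. Make the shared substitution by itself in a sequence-verified parent, and do likewise for each shortlisted change. Measure their brightness beside that parent under the same growth conditions.

6. If one of the unshared changes does nothing alone, add it to a parent that has the shared substitution, and compare it with that parent. Being background doesn't necessarily make the shared change neutral.

In your thesis, credit the mutations that make their matching parent brighter, and state which parent you used for each.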